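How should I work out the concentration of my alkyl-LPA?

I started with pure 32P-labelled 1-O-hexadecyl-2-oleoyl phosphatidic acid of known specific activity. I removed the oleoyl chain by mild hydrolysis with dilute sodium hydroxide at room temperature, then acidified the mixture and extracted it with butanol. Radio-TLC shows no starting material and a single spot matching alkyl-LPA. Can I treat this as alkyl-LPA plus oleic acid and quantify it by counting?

Count a measured aliquot and divide by the starting material's specific activity, corrected for decay to the same day. With activity in dpm and specific activity in dpm per nmol, the result is nmol of alkyl-LPA. Dividing by the aliquot volume in mL gives the concentration in µM.

You would need more evidence if you had removed the chain with commercial bee venom PLA2. Those preparations can carry apparent phosphatase activity, which strips the label from LPA and leaves a neutral lipid that radio-TLC cannot see. A lone spot can then conceal both lost product and an extra component.

You used dilute hydroxide, however, so there was no enzyme preparation to bring in a phosphatase. Mild alkali cleaves the carboxylic ester while leaving the ether bond and phosphate monoester intact. Your plate can be read in the usual way, and alkyl-LPA plus oleic acid is a fair description. For the isolated yield, divide total recovered moles by starting moles, which allows for ordinary extraction losses, and go ahead with your experiment.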